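Moss creeps into outdoor pots of grass, and probably brings its own fungal parasites. An ecologist who totals the "plant pathogens" in the soil's DNA counts those too, and may report changed disease pressure on grass that they never attack.

Something similar awaits the chemist who adds calcium to a mild seaweed extract and weighs the solids as the thickener alginate. Other substances settle with it and swell the yield. Each has given a mixture the name of one member.

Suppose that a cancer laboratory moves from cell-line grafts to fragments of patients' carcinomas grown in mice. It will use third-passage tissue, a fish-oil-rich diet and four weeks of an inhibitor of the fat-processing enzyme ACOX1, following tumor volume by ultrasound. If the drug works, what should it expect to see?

An outline, too, encloses a mixture, and can hold steady while one member declines. Living cancer is the alginate or grass pathogen here, and everything else in the lump pads the figure. A working drug might therefore yield overlapping growth curves and be abandoned.

In conventional grafts on this diet, ACOX1 inhibition can deplete cancer cells without measurable shrinkage, apparently leaving fluid, dead tissue and possibly connective tissue instead. For patient fragments this is only a suspicion. To settle it, stain whole sections at three levels for pan-keratin, a carcinoma marker, and score only intact cells outside dead regions. Judge efficacy by their share of the tissue times drained tumor weight, putting size and weight second.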